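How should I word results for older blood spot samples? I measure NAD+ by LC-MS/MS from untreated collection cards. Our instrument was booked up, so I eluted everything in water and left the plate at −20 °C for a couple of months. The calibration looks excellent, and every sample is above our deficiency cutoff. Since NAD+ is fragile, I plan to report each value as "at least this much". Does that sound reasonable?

No, those values are not lower bounds. NAD+ does decline on the card, but in frozen water eluates it can grow to around one and a half to nearly three times its starting level. Enzymes that survive drying are the likely cause, and a red eluate warns that protein came through. Your results therefore cannot exclude deficiency.

Fresh calibrators, extra internal standard or solvent won't rescue the plate, and the increase is too inconsistent for a correction factor. Here is what to do.

1. Collect again, ideally on guanidinium-coated cards, which prevent the increase. Keep them cold and extract soon. Leftover spots will serve if their storage is validated.
2. Elute with water containing labelled standard. Either inject straight away or mix in two volumes of acetonitrile (67% final) before freezing.
3. Calculate 100 × stored / initial concentration separately for cards and extracts, accepting perhaps 85–115%.
4. Confirm agreement with matching blood extracted at collection, particularly around your cutoff.

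Little is known about the timing or about deficient blood, so use your real delays and several donors, some with low NAD+.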